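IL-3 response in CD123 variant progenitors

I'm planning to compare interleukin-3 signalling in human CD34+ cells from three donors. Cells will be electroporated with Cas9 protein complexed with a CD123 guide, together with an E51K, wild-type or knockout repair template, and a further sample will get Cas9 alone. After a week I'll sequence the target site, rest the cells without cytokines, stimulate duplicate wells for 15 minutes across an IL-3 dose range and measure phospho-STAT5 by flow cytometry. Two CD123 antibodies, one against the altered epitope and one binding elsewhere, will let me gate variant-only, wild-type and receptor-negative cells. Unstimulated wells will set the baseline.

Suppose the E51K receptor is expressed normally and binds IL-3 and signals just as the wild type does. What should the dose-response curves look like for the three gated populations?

The Cas9-only sample has no guide, so it cannot control for off-target cuts or translocations. To distort these curves, though, such damage would have to alter IL-3 signalling in a sizeable share of one gate. All three template groups receive the same guide and share that risk, the Cas9 protein is gone within a few days, and rare rearrangements would barely move a median taken over thousands of cells. It should not change the comparison.

The variant-only and wild-type cells should give essentially overlapping sigmoid curves against log IL-3 concentration. Phospho-STAT5 should rise from the unstimulated baseline with the same half-maximal dose and reach the same plateau, within replicate scatter. Losing an antibody epitope has no effect on the curve when receptor abundance and function are preserved.

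The receptor-negative cells should stay at or near baseline throughout, because the common beta chain needs CD123 to respond to IL-3. Donors may differ in amplitude, but within each one, E51K should track wild type.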